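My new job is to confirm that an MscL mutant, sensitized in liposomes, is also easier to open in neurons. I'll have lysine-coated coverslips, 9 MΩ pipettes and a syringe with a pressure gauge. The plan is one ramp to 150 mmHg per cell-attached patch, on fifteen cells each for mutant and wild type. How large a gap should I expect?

Every number will come from material being stretched for the first time. A detector embedded in something stiff feels only part of an applied force, and its apparent sensitivity may mostly reflect that stiffness.

My detector is MscL, and the stiff material is probably the cytoskeleton. So I may see almost no gap, with both thresholds near the top of the ramp, and be tempted to say that sensitization doesn't carry over to neurons.

What's known here, though from just one mutant, is that early responses are often partial bursts with much the same threshold for either channel. The variants separate once repeated suction brings out full responses: large, clean currents that shut sharply on release.

I'll ask to try about ten ramps per patch, letting the current recover each time. With variant and pressure hidden, I'll label every sweep partial or full, then measure the gap between full thresholds alone. Patches that never convert will be counted and reported separately.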